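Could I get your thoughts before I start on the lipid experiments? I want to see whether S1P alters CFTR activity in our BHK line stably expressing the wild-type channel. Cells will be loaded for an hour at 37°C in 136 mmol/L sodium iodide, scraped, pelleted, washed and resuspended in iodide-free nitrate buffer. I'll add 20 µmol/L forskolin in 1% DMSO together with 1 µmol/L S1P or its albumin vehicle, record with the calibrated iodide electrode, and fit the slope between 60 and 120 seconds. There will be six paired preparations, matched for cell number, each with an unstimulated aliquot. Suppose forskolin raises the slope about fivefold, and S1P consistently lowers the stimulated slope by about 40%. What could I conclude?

Iodide loaded into the cells can be lost during scraping and washing, carried over outside them, or released during recording. Preparation losses are shared by paired aliquots, and carryover mainly offsets the starting reading without changing the slope.

Release through leaks or native anion pathways does contribute to the slope, but the unstimulated aliquot measures it. If that background is 1 unit, forskolin gives 5 and S1P reduces this to 3. Even abolishing the background would explain only half the decrease. BHK cells have little native cAMP-activated anion conductance, so the forskolin-dependent signal is reasonably assigned to CFTR.

A lower slope could also reflect iodide that had already left before 60 seconds. However, S1P would have to provoke a large early release, which is unlikely for an albumin-carried lipid at 1 µmol/L and would be obvious in the recorded trace. Ordinary depletion affects the faster vehicle sample more and tends to understate inhibition.

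The supported conclusion is that S1P acutely reduces forskolin-stimulated, CFTR-mediated iodide efflux in these cells, by about 40% overall or roughly 50% after subtracting an unchanged background. The experiment leaves open whether S1P acts through cAMP, other regulation of the channel, its surface abundance or the driving force for efflux.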